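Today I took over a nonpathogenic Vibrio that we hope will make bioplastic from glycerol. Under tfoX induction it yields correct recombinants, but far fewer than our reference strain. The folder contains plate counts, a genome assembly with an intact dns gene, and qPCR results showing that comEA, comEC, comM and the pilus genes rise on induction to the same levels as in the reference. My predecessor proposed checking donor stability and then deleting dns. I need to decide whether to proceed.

Recombinant colonies arise when donor DNA survives outside the cell, enters it and integrates. Low counts under tfoX can reflect a shortage of the second regulator, QstR, which leaves comEA, comEC and comM poorly expressed. That would call for adding qstR to the plasmid first. Here those genes already reach reference levels, so that bottleneck is absent and the nuclease is a reasonable suspect. I'll proceed as proposed: incubate donor with the culture, look for degradation on a gel, and, if I see it, delete dns and compare transformation frequency with the parent.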